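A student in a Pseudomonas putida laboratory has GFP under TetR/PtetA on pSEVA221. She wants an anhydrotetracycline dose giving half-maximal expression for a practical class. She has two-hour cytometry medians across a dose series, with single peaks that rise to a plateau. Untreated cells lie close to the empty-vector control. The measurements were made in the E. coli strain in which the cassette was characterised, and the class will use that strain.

Each median combines cellular background, basal expression and the expression released by inducer. Write it as F(c) = B + L + A × h(c), where c is the dose, A is the inducible range and h rises from zero to one.

Solving for h requires A to be clearly above zero. That can fail when this plasmid moves into EM42-derived P. putida, where it can be almost fully on untreated and give about 1-fold induction despite its low copy number. Evidence for that is limited and labs differ. Other Tet designs, even with the same name, work there, so anyone changing host should test their exact cassette and backbone.

This student, however, measures and teaches in the original E. coli strain, and her untreated cells are dark. The ordinary dose analysis applies.

Since F(0) = B + L and the plateau is Fmax = B + L + A, subtraction gives:

h(c) = [F(c) − F(0)]/[Fmax − F(0)].

She should plot h against log dose for the treated samples, fit a sigmoid and read off the dose at h = 0.5. The class can use that dose with the same medium and two-hour incubation.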